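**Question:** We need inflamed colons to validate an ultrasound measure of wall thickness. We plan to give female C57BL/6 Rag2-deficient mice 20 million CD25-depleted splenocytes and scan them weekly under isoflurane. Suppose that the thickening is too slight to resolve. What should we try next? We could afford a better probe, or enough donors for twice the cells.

**Best answer:** Twice the cells means twice as many of everything in a mixture, including whatever restrains the response. Living populations expand and influence each other after injection, so a restraining process can become effective above some absolute number, although the percentages haven't moved.

In this model, that process is the rebuilding of regulatory T cells. Forty million depleted splenocytes supply about 6 million conventional CD4 cells, which is enough when B cells and the CD25−Foxp3+ cells that escape depletion come along too. You could end up scanning normal colons and blaming the instrument.

So don't double this preparation, because doing so can prevent colitis. First check histology around day 28. If the colons are well inflamed, buy the probe. If they aren't, stain the inoculum and confirm that you deliver about 3 million CD4+CD25− cells. To go higher, deplete B cells or use purified CD4 cells, which still cause disease at 6–10 million, and pilot that beside your original dose.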